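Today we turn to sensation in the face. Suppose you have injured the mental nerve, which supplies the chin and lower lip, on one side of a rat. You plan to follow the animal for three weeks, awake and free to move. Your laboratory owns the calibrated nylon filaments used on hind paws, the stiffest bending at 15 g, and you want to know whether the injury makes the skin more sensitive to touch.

A rat will investigate anything approaching its face, so you must occupy it. Spend about 12 days teaching it to rear and eat biscuit continuously from your fingers, which presents the chin. Test after an ethically approved overnight fast.

Now remember this: a feeding rat typically withdraws at around 16–32 g. Your paw kit stops too soon. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Begin at 8 g, going down after a flinch and up otherwise, until you have six responses around threshold. The threshold is 10^(X + 0.20k) grams, where X is log10 of the last force and k comes from Dixon's table.

You will then want to subtract one side from the other. First compare each with its own three baselines and with shams. After constriction, the uninjured side's threshold can roughly double, making an unchanged injured side look hypersensitive. The cause is unknown and the evidence comes from one laboratory's male rats, so plot both sides separately and see what yours do.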